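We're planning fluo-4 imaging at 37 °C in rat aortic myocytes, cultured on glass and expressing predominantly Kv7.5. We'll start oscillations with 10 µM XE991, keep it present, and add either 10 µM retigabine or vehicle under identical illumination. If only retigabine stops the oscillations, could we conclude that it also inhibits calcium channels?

Bleaching would be most people's concern, but your identically illuminated vehicle dishes cover that.

Your inference rests on having excluded one route by suppressing it. Yet a narrowed route can carry plenty when stimulated. Neutrophil physiologists replace chloride to abolish an anion current, only for recording to activate channels that pass the substitute too.

In your cells, retigabine could likewise activate whatever XE991 misses, restoring the membrane potential. Calcium channels would then close without the drug ever touching them.

So that result wouldn't suffice. Unlike Kv7.4, which is strongly blocked and hardly recovers, Kv7.5-containing channels are only about half blocked at 10 µM and can rebound beyond baseline with retigabine. Other groups' findings are mixed, so measure your own currents in vehicle, XE991 and the combination. Increase the blocker until inhibition is demonstrably near complete, and pursue calcium channels if retigabine still stops the oscillations.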